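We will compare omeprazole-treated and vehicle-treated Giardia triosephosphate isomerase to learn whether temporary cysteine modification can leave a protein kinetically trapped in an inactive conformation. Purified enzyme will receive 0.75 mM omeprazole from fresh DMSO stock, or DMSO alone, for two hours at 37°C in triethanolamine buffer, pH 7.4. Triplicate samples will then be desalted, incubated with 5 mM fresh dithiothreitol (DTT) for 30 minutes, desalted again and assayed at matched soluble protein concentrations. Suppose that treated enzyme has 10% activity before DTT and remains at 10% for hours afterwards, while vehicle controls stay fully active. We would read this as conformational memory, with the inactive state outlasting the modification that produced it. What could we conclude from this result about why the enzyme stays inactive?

So the vehicle enzyme survives the whole procedure, which rules out DMSO, warmth or desalting as a sufficient cause. Matching soluble protein deals with simple loss by precipitation, although soluble aggregates could remain. And two desalting steps should leave very little free drug to inhibit the assay. It looks as though omeprazole has done something lasting to the protein.

For that to be memory, though, the modification has to be gone, and our only evidence is that we added DTT. Let's see how much that buys us. Omeprazole rearranges to a reactive species that forms mixed disulfides with cysteine. That is slow at pH 7.4, but 0.75 mM for two hours gives it a fair opportunity. Fresh DTT at 5 mM should readily cleave an exposed disulfide of that sort.

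But would it be exposed? We're reducing without denaturant, and exchange needs a thiolate to approach the bond in the right geometry. A cysteine could react during a transient opening, then end up shielded as the protein packs around the bulky adduct or aggregates. We also haven't established that disulfides are the only products. A long incubation with that much drug and its breakdown products could leave linkages or oxidation states that DTT cannot reverse. The vehicle control can't tell us, because it never had an adduct to remove.

Now look at the numbers, 10% before DTT and 10% afterwards. A trapped conformation could give that, but it is also exactly what we'd get if DTT never removed the inhibitory modification. Waiting for hours doesn't separate them, since both can be stable. Even seeing some drug released wouldn't settle it, because it might come from cysteines irrelevant to activity.

So we could conclude that omeprazole causes inactivation that this DTT treatment does not reverse, with the reason unresolved. I'd take treated and vehicle samples before DTT and after the final desalting for intact-protein mass spectrometry, under denaturing, nonreducing conditions. If substantial modification remains, persistent chemistry is the simpler explanation. Only if the enzyme has returned to its unmodified mass, with a thiol count under denaturing conditions excluding leftover disulfides, would I read that 10% activity as evidence for conformational memory.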